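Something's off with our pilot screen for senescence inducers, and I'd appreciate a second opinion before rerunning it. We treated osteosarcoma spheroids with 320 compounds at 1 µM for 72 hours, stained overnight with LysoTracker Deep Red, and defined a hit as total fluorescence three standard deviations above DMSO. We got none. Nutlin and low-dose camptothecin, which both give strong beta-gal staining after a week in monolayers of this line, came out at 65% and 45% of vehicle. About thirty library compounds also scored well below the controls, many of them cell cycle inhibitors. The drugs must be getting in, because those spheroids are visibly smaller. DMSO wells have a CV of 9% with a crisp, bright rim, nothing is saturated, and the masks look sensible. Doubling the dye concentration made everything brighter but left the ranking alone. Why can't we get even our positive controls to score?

Your hit rule points the wrong way. In spheroids, LysoTracker Deep Red accumulates in the living outer layers, hence your bright rim, and total fluorescence mainly tracks viable tissue. Senescence inducers stop growth, and the smaller size outweighs any slight brightening. That explains the low controls and cell cycle inhibitors, and why more dye left the ranking unchanged.

Reanalyze your existing images before rerunning. Those thirty low scorers may include your best hits. Plot total fluorescence against spheroid area, which should show a strong relationship, then measure background-subtracted mean intensity in a fixed-width outer band, perhaps 30 µm, since a whole-spheroid mean would favor small spheroids. Look for smaller, intact spheroids with preserved intensity, which suggests arrest. They needn't be brighter than DMSO. Dim or disintegrating ones suggest killing.

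Timing matters too, since your beta-gal result took a week and you screened at 72 hours. Longer exposure may or may not brighten the cells, so run both controls at a few doses for three, five and seven days. Include 5 to 10 µM nutlin, as 1 µM is often marginal. Finish with an ATP assay in the same wells to check that total fluorescence follows viability in your line. Should imaging remain ambiguous, dissociate pooled spheroids and measure LysoTracker per live cell by flow cytometry.

For the rerun, add a caspase-3/7 probe or dead-cell stain to distinguish arrest from killing. Arrest can be reversible, and weakly basic compounds can expand lysosomes without causing senescence, so confirm hits with beta-gal, p21 and loss of EdU incorporation that persists after washout.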